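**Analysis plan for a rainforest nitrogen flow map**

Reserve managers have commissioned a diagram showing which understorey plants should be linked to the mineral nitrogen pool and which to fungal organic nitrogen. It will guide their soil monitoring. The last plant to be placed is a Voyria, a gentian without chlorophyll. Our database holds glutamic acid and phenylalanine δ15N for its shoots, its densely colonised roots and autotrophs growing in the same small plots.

The customary first move is to assign links by trophic position, but that could wrongly attach Voyria to mineral nitrogen. Mycoheterotrophs push phenylalanine far above fungal values and scarcely shift glutamic acid, cancelling the difference that marks a consumer.

We will instead calculate shoot minus local autotroph mean, and shoot minus root, compound by compound. We will draw a fungal link if both compounds clearly surpass the autotrophs' range and phenylalanine rises further over roots. The arrow will carry no flux estimate and remain provisional pending tracers, because evidence is limited and roots imperfectly represent fungi.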